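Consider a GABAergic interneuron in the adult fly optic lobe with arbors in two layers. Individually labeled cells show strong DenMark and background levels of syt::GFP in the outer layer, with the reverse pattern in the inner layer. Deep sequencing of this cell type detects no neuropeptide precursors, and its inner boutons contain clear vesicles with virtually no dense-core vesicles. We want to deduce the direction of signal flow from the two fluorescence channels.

Assign input to the outer arbor and output to the inner one. This follows from how the fluorescence arises.

After background subtraction, write the syt::GFP signal in a region as roughly F = aC + bD. Here C and D are the amounts of clear and dense-core vesicles, and a and b describe how well each is labeled.

In a peptidergic neuron, bD can account for nearly all of a bright punctum. Brightness then says little about a, and a dark branch might still hold clear vesicles.

This cell makes no detectable peptide, and D is approximately zero, so the expression reduces to F = aC. The bright inner boutons establish that a is substantial. Background fluorescence in the outer arbor therefore implies few or no clear-vesicle clusters, while its DenMark indicates a dendrite.

To apply this, outline both arbors in each cell, subtract local background, and compare the channels, ignoring faint continuous transport signal in the connecting neurite. The existing markers suffice to support flow from the outer layer to the inner.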